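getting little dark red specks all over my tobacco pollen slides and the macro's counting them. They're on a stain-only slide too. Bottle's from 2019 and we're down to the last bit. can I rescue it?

Probably, yes. Specks on a stain-only slide are most likely precipitated dye, which is common in old dregs.

1. Without shaking the bottle, spin some stain at top speed in a microfuge for 5 minutes and keep the upper liquid. A solvent-compatible 0.22 µm filter also works but wastes more.
2. Check a drop on a clean slide, then stain fresh and heat-killed or known aborted pollen alongside a good sample if available. Aborted grains should still look distinct, though heat-killed ones may stain normally.
3. Set the macro's minimum area to about half that of your smallest aborted grains, with circularity around 0.6 to 1. This may rescue your existing images too.

If specks return or staining is weak, replace it. I'd make a fresh batch now anyway, while there's enough left to compare them.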